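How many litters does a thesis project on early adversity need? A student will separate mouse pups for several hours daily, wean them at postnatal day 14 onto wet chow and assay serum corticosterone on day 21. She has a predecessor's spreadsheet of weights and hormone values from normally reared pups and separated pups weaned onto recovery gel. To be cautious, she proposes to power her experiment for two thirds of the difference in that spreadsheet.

An early-weaned pup's corticosterone reflects both how it was reared and what it ate once the milk stopped. Write the difference from controls as D(chow) = S, where S is the effect of separation and early weaning with adequate food. Then D(gel) = S + N, where N is whatever feeding gel changes, including any interaction with separation.

The spreadsheet gives only the sum. Taking two thirds assumes that S makes up most of it, yet S can be near zero. Pups on moistened complete chow tend to resemble controls in weight and corticosterone, while those on low-protein, vitamin-free gel alone are lighter and have higher levels. N may be nearly the whole effect, plausibly through malnutrition, so no discount is safe.

It follows that she must measure D on her own diet. She should pilot several control litters and several separated litters per candidate diet, matching the old gel's formulation, amount, feeding window and chow access. Humane endpoints must cover failure to grow, and rescue chow counts as a treatment change.

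Littermates share a dam, so she takes the standard deviation, SD, of litter means. With n litters per group, the difference has standard error SD × √(2/n). For 80% power at two-sided α = 0.05, D must equal about 2.8 standard errors, giving n ≈ 16 × (SD/D)².

As D approaches zero, n grows without limit. She should then consider behavior or stress reactivity on chow, or use gel and report combined separation and nutritional stress. Isolating daily separation also requires unseparated pups weaned early onto the same food.

Finally, she should plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it. The evidence covers one strain at day 21 and identifies no particular nutrient, which makes her pilot essential.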